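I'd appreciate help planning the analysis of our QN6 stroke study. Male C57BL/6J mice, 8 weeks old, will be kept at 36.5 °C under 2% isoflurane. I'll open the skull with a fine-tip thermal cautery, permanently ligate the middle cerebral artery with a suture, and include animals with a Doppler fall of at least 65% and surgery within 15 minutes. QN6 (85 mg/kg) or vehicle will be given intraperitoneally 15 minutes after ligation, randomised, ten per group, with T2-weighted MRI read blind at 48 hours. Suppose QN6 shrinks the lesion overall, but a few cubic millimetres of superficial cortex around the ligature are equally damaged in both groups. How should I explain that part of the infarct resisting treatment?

It is tempting to call this the ischaemic core, where flow falls too far for any drug to help. But the patch also lies directly under your cautery opening. Mouse skull is only a few tenths of a millimetre thick, and a tip hot enough to open it can readily coagulate cortex beneath. A burn of a few cubic millimetres is plausible, and it would be superficial, equal in both groups and hard to distinguish from infarct on T2 at 48 hours. Randomisation, blinding and the Doppler threshold would not separate the two.

Add shams with identical cautery and artery exposure but no ligation, and image them at 48 hours. Better still, open the skull with a saline-cooled drill, again with shams. The overall benefit of QN6 remains valid, although a shared burn would dilute the percentage reduction in infarct volume.

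Do not describe this patch as treatment-resistant infarct. It may well be thermal injury from surgery, and you can attribute it to ischaemia only if the shams lack it.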